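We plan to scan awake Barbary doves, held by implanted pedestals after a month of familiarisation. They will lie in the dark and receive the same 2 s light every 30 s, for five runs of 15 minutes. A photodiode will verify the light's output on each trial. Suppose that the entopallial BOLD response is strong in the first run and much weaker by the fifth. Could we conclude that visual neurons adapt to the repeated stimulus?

A dimming lamp is the first thing that a referee would suggest, but your photodiode will reveal any such drift.

The harder problem is that the number of repetitions rises together with the time spent doing nothing. Calm animals grow drowsy when events have no consequences for them, so anything attributed to repetition may belong to waning alertness. Pigeons that are used to the scanner close their eyes and doze, which probably reduces their averaged response. For doves this is only a suspicion, but it predicts the very decline that you describe. You could end up claiming neural adaptation in birds that had stopped looking, so put an infrared camera on the eye to find out.

I would also borrow the working practice for pigeons, which is to sustain attention with water even when there is no task. They go without it overnight, under ethical approval, get about 0.2 ml for 1 s during each light, and drink freely afterward. Ask your veterinarian to scale the restriction and the sip for a smaller bird. Rigidly fixed pigeons drink with negligible head movement, which you should confirm in your holder.

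Don't reject the reward because it activates the brain too. Analyse the entopallium, describe the response as one to light plus water, and record the jaw with a piezoelectric sensor, since a bird may also lose interest as its thirst passes. Consider adaptation only if the decline persists while the eyes stay open and the drinking stays steady.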